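Host-range surveys are meant to establish which worms a microsporidian parasite can infect. Frozen spores can miss barely susceptible species while still infecting the control host. Storage probably weakens them, though nobody knows whether cold or age is responsible.

Artificial mosquito meals are meant to mimic blood. With heated plasma, however, they fail to raise transcripts from the resident bacterium Wolbachia, because some component has been disabled. Both methods substitute treated material for fresh, and can understate what happens.

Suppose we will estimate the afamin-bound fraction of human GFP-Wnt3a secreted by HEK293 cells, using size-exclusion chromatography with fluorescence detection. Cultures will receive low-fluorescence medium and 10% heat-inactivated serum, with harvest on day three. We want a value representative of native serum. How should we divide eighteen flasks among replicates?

Every flask shares one heat-treated ingredient. Whatever fragile activity it has lost is missing from all of them, so replication only makes the error precise. As with the spores and plasma, the likely result is an underestimate.

For mouse Wnt3a from L cells, heating serum at 56 °C reduces the 7 S afamin complex, probably by damaging afamin, and leaves mostly large assemblies. In this system that is a suspicion, so allocate flasks to test it.

1. Split one serum lot into unheated, heated, and heated plus purified afamin.
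2. Run three independent rounds with two flasks per condition.
3. Identify the complex by afamin depletion, and compare area fractions without detergent or concentration. If heating matters, supplementation should reverse the loss.
4. Base the estimate on unheated serum.
5. Assay large species before discarding them. In L-cell medium they carry about half the signal even with intact afamin, and appear active and dissociable by Wnt-binding proteins.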